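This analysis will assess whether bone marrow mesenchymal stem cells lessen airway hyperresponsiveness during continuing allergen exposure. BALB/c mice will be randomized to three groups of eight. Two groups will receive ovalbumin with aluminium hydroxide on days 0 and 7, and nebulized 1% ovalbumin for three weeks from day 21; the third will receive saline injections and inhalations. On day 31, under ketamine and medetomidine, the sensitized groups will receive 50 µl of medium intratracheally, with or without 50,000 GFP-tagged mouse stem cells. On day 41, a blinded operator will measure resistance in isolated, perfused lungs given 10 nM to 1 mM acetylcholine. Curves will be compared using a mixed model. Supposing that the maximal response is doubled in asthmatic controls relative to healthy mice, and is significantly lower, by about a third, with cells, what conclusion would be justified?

The doubled maximal response in asthmatic controls will confirm that the model produced hyperresponsiveness. The treatment effect will be read from the two sensitized groups, which share allergen exposure, anaesthesia and instillation of 50 µl of medium.

The cells could distort that comparison if their mere presence altered airway mechanics. However, 50,000 cells occupy roughly a tenth of a microlitre, few are likely to remain after ten days, and any obstruction or irritation would tend to raise resistance. This is not a plausible source of a one-third reduction.

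Taking the healthy maximum as 1, asthmatic controls lie at 2 and treated mice at about 1.3, so treatment removes roughly two-thirds of the excess response. This estimate will be reported with its confidence interval and the full dose-response curves.

The justified conclusion will be that a single intratracheal dose of mesenchymal stem cells, given during continuing ovalbumin exposure, substantially lessens airway hyperresponsiveness to acetylcholine in these mice ten days later.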